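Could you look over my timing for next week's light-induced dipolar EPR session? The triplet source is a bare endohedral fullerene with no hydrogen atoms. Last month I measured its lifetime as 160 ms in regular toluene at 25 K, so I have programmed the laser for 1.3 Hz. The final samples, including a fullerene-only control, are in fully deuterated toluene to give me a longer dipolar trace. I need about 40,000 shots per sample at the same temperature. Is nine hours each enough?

Most people would do just what you did and carry the 160 ms over, which predicts less than 1% survival at 1.3 Hz. I would book about thirteen hours each, plus setup, because your triplet may live roughly a third longer in the new glass.

Your decay rate is only about 6 s⁻¹, and part of it comes from the solvent. Deuteration can take away something like 1 to 1.5 s⁻¹. Having no hydrogen on the cage does not prevent this. Its own decay is so inefficient that weak losses to the surroundings, perhaps through C–H vibrations, can compete.

Here is how I would proceed.

1. Pencil in 225 ms, about 1.4 times your old value. At your programmed rate, that would leave over 3% of the triplets alive at each flash, four times what you expected.

2. Budget using f ≤ 1/[τ ln(1/r)], with r as the leftover fraction you can accept. For r = 0.01, 0.9 Hz is suitable, and 40,000 shots take a little over twelve hours.

3. Before any long acquisition, load the deuterated control and measure its decay at 25 K. Please keep this step even if time is tight. Run at 0.4 Hz and scan the flash-to-echo delay to 1.5 s, comfortably beyond five expected lifetimes.

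4. Give the initial polarization decay its own fit component. Your lifetime is the time constant of the slow, thermalized absorption, as long as spin–lattice relaxation is much quicker.

5. Put that number into the formula and reprogram the laser. Then try half the rate, and proceed if the signal per shot and the lifetime both stay the same.

My multiplier is an estimate from very sparse evidence, and degassing or glass quality could also move the result. Trust your control over my guess, and specify deuterated toluene when you report its lifetime.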